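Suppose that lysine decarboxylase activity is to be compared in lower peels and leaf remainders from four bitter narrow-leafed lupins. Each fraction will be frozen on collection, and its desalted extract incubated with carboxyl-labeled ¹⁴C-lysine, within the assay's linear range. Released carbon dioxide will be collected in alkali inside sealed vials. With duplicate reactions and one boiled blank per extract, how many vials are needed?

Separation precedes labeling here, an order that can misrepresent tissues whose behavior changes in isolation. Lupin epidermis left in medium loses almost all its alkaloids, by an unknown route, so tracing synthesis in living tissue calls for feeding whole leaves and peeling afterward.

That difficulty arises when isolated cells must keep working and retain their product. These vials contain extracted enzyme, and the product is trapped chemically. No living peel is incubated, so the ordinary design stands.

Four plants give eight extracts, each needing three vials, for twenty-four in all. Average the duplicates, subtract the blanks and compare activity per unit protein as four pairs.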